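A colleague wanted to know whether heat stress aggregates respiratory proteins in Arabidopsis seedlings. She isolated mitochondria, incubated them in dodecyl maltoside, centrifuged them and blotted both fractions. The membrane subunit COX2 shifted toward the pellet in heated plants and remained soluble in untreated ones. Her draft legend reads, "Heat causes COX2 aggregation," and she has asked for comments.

The legend should say "reduces COX2 extractability" until one more comparison is done. A gently extracted pellet can hold poorly solubilized membrane and loose assemblies as well as resistant aggregates. The untreated plants do not resolve this, because heat could change how well the membranes extract.

She should divide fresh, concentration-matched lysates and sonicate one portion while it is still in detergent, ahead of centrifugation. Eight 5-second pulses on ice are a starting point. Both portions then get 20 minutes at 20,000 × g and 4°C. After two PBS washes, each pellet is dissolved in its starting volume of buffered 8 M urea with 1% SDS. Equal-volume blots give the insoluble share as pellet signal divided by pellet plus supernatant signal.

Support for this check comes from few proteins, so she must verify in plants that a known aggregate stays down while soluble matrix and unaffected membrane markers are extracted. A heat-induced excess that withstands sonication would justify her legend. One that disperses should be described as detergent-insoluble but sonication-sensitive, with its folding unknown.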